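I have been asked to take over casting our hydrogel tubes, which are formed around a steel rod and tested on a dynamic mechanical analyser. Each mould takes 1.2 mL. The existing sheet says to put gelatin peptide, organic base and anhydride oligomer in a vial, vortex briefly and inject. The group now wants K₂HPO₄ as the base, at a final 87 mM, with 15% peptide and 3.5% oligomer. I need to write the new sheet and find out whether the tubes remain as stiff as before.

I cannot just change the name of the base. Concentrated phosphate throws a white precipitate when it touches the peptide, probably through local salting out. Mixing brings it back into solution, but if the oligomer is already there, the network starts forming around an uneven mixture. That would give me weak tube walls, and I might wrongly conclude that phosphate is unsuitable.

Holding the phosphate until the end would still leave the solid dissolving during the reaction. Using less is no answer either, because I need it to keep the amines unprotonated. The precipitate has to come and go before any oligomer is added, so my sheet will read as follows.

1. Assemble the mould, and prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and 7% oligomer in DMF. Do not substitute K₃PO₄, which makes weaker gels.
2. Add 120 µL of phosphate to 480 µL of peptide, giving 174 mM phosphate and 30% peptide.
3. Mix thoroughly for at least 30 s. Inspect the vial against the light, and continue until the liquid is entirely clear. This is the step that matters most.
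4. Add 600 µL of oligomer and start the timer.
5. Vortex for 5 s and inject promptly.

I expect setting to take about three times as long as with the organic base. That estimate gives me neither an injection deadline nor a demoulding time, so I will establish both on a test piece.

I will cast organic-base tubes alongside and compare swollen storage modulus, water content and salt-corrected dry mass after washing. They should be broadly alike, although a pre-derivatised oligomer may give less dry mass. Support for this mixing order comes from a narrow range of conditions, so I will confirm that our peptide really clears at this volume. If a tube is soft, my first question will be whether its vial was still hazy.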